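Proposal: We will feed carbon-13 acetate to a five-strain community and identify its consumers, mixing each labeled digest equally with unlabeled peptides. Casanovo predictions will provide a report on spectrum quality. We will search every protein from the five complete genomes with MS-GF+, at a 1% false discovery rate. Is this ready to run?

Review: Heavy labeling might seem to threaten identification, but the unlabeled peptides supply reference identifications.

An unfiltered candidate list does raise the possibility of crowding, in which rivals take something that only one can hold. A second substrate can likewise slow a cell's drug export, possibly by occupying the transporter from inside. In peptide searches, wrong same-mass de novo predictions can outscore true sequences for their own spectra, which is why such databases are filtered beforehand, starting above 0.99.

That requires the predictions to enter the database. Yours go only into a quality report, while every candidate comes from a genome and none was fitted to your spectra. Keep all five proteomes and run the search at 1% as proposed.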